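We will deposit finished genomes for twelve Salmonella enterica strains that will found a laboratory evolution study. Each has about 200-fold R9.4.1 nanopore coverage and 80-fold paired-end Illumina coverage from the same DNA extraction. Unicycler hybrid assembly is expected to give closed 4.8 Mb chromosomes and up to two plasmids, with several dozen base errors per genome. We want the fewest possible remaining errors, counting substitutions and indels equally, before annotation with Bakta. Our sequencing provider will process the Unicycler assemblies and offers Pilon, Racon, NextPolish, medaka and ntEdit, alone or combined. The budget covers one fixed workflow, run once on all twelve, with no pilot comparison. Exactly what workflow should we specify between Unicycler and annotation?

Several dozen errors in 4.8 Mb means these assemblies will already be about 99.999 percent accurate, so polishing can easily do harm. Unicycler builds mainly from Illumina sequence and bridges with long reads. I therefore expect many remaining errors in repeats, such as ribosomal operons, where differences between copies get collapsed and short reads map ambiguously.

Short-read polishing alone is tempting, but its benefit should level off quickly. Eightyfold coverage is ample in unique sequence, and neither greater depth nor more rounds would make a read pair span a long repeat. Nanopore reads can assign the right bases to each copy. At 200-fold, their random errors largely average out, although systematic R9.4.1 errors at homopolymers and methylated sites persist.

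Medaka could thus raise the total error count initially while correcting the repeats. What matters is whether its new errors are easier to remove than the old ones. Most should fall in uniquely mappable sequence, where Illumina reads can repair them. Some may survive in repeats, but I expect a favourable trade, provided short reads come last. The shared DNA extraction makes real differences between the read sets unlikely.

Racon would probably add more indels, and these drafts need no rough correction before medaka. For the final step, ntEdit lacks read-pair placement information. Pilon is credible, but I favour NextPolish, whose successive correction stages suit the small indels and substitutions expected here. One round can improve alignments enough for a second to help, whereas many rounds risk flipping ambiguous bases for little gain.

I would specify one round of medaka on each complete Unicycler assembly using the nanopore reads, then two rounds of NextPolish using only the paired Illumina reads, then Bakta. My two precautions are to match the medaka model to the R9.4.1 basecaller and to polish chromosome and plasmids together so reads are not forced onto the wrong replicon. I am confident about that order and moderately confident that it will beat NextPolish alone, although a few errors per genome may remain.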